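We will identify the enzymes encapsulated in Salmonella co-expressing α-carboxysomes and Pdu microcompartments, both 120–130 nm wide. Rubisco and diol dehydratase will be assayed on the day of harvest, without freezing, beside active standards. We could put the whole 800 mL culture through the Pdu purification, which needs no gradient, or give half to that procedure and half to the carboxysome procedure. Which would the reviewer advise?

Most readers would worry about activity fading in storage, but your same-day assays dispose of that. My concern is that the first option draws a complete inventory from one retained fraction. Separations sort material by its properties, so a whole class can leave with the waste. Analysts meet this when they precipitate serum proteins and get weakened metabolite signals, probably because some metabolites ride down with the discarded protein.

Your retained fraction would be the Pdu preparation, and your missing class the Rubisco-containing particles. You could end up reporting that co-expression prevents Rubisco packaging.

Take the second option. Matching diameters and shared shell proteins do not ensure co-purification, and in this host each standard procedure recovers its own enzyme activity with none detectable from the other. Nobody knows why, so resist merging the recipes. Divide the culture into two 400 mL portions before lysis, follow each protocol exactly, and measure both Rubisco and dehydratase in both products.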